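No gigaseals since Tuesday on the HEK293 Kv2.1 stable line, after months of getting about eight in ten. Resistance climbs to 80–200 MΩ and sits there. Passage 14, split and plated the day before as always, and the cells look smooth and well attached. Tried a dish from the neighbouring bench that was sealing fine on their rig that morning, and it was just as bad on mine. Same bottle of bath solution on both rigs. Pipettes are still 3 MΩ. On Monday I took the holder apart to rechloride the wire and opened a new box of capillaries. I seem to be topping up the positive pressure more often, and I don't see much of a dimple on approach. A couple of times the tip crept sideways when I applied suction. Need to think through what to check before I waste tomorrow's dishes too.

My best bet is an air leak from Monday's holder reassembly, since fading pressure lets the tip foul. The creep suggests a loose pipette, and the neighbour's dish clears the cells and bath.

1. Before using any cells, I'll fit a pipette with its tip melted shut, apply about 100 mbar and close the valve. It should hold for a minute.
2. If it drops, I'll clamp the tubing at the holder and repeat. If it then holds, I'll reseat or replace the holder's gaskets and tighten the cap. Otherwise, I'll check the tubing and valve.
3. I'll check the new capillaries' outer diameter, since undersized glass would also leak and creep.

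Once pressure holds and the tip stays still under suction, I'll try one dish. If that fails, I'll borrow the neighbours' holder, then their glass.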